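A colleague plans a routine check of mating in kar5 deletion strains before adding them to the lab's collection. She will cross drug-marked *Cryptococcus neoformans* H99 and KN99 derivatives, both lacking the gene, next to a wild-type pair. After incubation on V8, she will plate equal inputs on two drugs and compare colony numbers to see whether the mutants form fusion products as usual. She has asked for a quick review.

The plan is sound. Colony counts give a false impression of failed fusion in *C. deneoformans* JEC21 × JEC20, where removing KAR5 from both parents lowers the yield although joined cells fuse about normally. That cross needs a fluorescent mixing score before any such claim. Her strains are H99 and KN99, in which deleting KAR5 leaves counts normal, so the assay raises no false alarm. She should run the crosses side by side, express mutant colonies relative to wild type, and go ahead with plating as proposed.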